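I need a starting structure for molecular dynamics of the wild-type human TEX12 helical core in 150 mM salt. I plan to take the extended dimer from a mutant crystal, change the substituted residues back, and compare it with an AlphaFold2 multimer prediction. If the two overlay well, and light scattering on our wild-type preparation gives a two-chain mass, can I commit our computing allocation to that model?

Hold the allocation. The wild-type TEX12 core is a dimer in solution, but those models overestimate its length by up to twofold, most likely because each chain folds back. Mass only counts chains, and the crystallising mutations themselves change the solution structure, so editing the residues back won't rescue the coordinates.

Collect size-exclusion-coupled small-angle X-ray scattering on the exact sequence you will simulate. Read its length from the distance distribution and its thickness from the cross-sectional radius, expecting the four-helix range (10–14 Å) rather than the two-helix range (8–9 Å). Start from a compact model that fits the whole curve.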